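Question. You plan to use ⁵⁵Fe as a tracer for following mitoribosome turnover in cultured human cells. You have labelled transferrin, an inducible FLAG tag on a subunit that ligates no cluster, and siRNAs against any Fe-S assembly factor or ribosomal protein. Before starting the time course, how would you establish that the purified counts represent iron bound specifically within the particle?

Model answer. The control must remove the target from cells that also import and distribute the label. A broad perturbation can alter those steps independently, so the signal stops tracking its target. For example, a lysosome inhibitor can erase the usual senescence stain from cells that still look senescent, probably by disabling the staining enzyme.

The tempting broad perturbation here is ISCU2 depletion, and its particular bias is upward. Cells respond as if iron-starved and load their mitochondria with iron, which probably aggregates and co-purifies. Counts can rise even though the clusters are real, and a useful tracer would be abandoned. Published experience is mixed, so I would check lysate iron and control-resin counts before relying on that knockdown.

I would instead deplete the ligating subunits, covering every cluster. I would transfect twice, three days apart, label from day three, induce bait on day four and harvest on day six. After confirming similar lysate ⁵⁵Fe per milligram and blotting for bait and partners, I would look for counts per input protein falling toward those of an unrelated FLAG-tagged mitochondrial protein.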